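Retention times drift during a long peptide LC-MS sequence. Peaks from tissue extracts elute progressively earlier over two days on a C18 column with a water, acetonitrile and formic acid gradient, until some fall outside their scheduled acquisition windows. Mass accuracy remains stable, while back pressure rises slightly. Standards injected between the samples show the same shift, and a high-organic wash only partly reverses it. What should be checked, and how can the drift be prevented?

The likeliest cause is tissue lipid and protein fouling the column, given the rising pressure and partial recovery after washing. The standards shift because they see the same coated surface.

Check these in order, injecting standards after each change:

- Replace the guard or trap, then try a new column with the same solvents. Restored retention places the fault in the part you replaced.
- If the shift persists, make fresh mobile phases, since evaporation changes their composition. Keep the bottles capped.
- Log the column temperature and check flow and gradient delivery. An earlier void peak suggests a flow change.

To recover the column, divert it from the MS and wash with about 20 column volumes of 1:1 isopropanol and acetonitrile at reduced flow, within the manufacturer's limits. Replace it if retention stays short.

Prevention depends mostly on cleaner samples. Spin extracts at about 16,000 g for 10 minutes and use solid-phase extraction, eluting with 50 to 60% acetonitrile to leave much of the lipid behind, after checking recovery of hydrophobic targets. Inject less, finish each run with a high-organic hold, and re-equilibrate for at least ten column volumes.

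For the next sequence, condition the column with several pooled extract injections, randomise sample order, and spike in retention standards for live window adjustment. If your software lacks that, widen the windows while keeping about ten points per peak.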